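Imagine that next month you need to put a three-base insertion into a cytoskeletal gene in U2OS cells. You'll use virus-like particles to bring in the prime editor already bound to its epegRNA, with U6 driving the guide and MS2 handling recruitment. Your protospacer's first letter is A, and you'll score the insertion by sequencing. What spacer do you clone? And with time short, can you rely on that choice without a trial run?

Clone the twenty bases just upstream of the PAM, and let the A stand first. You've been taught to put a G in front for U6. In these particles, that mismatched G costs you something like three- to fivefold at some targets.

What can you trust without a trial? The penalty is real, and the native spacer is the right default. You can also check at your desk that your software, overhang and vector aren't slipping a G back in.

What you can't know beforehand is the effect at your gene. It varies, and that range comes from very few sites. Turning the A into G, while staying at twenty bases, looks about equally good, but the evidence there is thin.

So make your first run the comparison. Prepare native, swapped and extended particles together, identically. Use replicated doses at matched volumes, collect DNA at 72 hours, and compare the fraction of aligned reads with the correct insertion and no unwanted indels, below saturation. Take the better twenty-base guide unless the longer one wins by more than replicate noise.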